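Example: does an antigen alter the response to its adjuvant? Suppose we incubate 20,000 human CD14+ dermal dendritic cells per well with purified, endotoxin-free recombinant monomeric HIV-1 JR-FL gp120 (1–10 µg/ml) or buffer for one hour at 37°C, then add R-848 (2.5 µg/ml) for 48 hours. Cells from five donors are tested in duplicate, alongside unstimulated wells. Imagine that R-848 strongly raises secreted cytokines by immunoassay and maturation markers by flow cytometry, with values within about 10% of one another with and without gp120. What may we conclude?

Consider what one of these cells experiences. For an hour it meets roughly 8–80 nM gp120, a reasonable range for engaging CD4 and mannose-binding lectins, and that is ample time for binding and early signalling. R-848 then enters its endosomes and activates TLR7/8. No wash is described, so gp120 remains available as the response develops. The cell will mature somewhat in culture anyway, but the strong rise over unstimulated wells shows that it was still responsive.

Could the cell be meeting inactive gp120? A misfolded stock would give the same null result, but most of it would have to be inactive to negate the whole tenfold dose range. Purified JR-FL gp120 is a fairly robust protein, and its glycan-mediated lectin binding depends little on folding. Nothing here suggests a damaged stock, although a CD4-binding check would document its quality.

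The cell also receives a strong stimulus, roughly 8 µM R-848, and its cytokines accumulate for two days. A small shift in sensitivity or a brief delay could therefore go unseen. Substantial, sustained suppression should still lower cytokines or maturation markers, so this limits the scope of the result without undermining it.

You may conclude that monomeric JR-FL gp120 at 1–10 µg/ml does not appreciably alter the measured cytokine and maturation responses of CD14+ dermal dendritic cells to this dose of R-848 at 48 hours. Any effect in these donors is around 10% or less. Envelope trimers, virions and weaker adjuvant doses remain separate questions.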